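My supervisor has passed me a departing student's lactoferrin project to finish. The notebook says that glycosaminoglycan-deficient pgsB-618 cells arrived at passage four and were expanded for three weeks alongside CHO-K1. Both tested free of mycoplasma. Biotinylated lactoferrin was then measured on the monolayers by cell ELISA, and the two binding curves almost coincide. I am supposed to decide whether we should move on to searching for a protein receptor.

Three weeks of expansion with no heparan sulfate (HS) stain is what catches my eye. That is long enough for HS-positive cells to take over a mutant culture, and arrival at passage four does not exclude them. An ELISA gives one number per well, so these curves could simply compare two mostly positive populations.

Before any receptor hunt, I will repeat binding and stain the same harvest with anti-HS antibody 10E4 for flow cytometry. The cells get an hour in medium after trypsin, and I need a viability dye and secondary-only tubes.

Should positive cells appear in the mutant, I will subclone at 0.5–1 cell per well, check by microscopy for single colonies, and test roughly twenty. I will bank negative and positive siblings, then measure lactoferrin on both by flow after incubation on ice. Each median loses its own unstained value, and positive minus negative estimates the glycosaminoglycan-dependent binding.

If uniformly negative cells still match positive ones above background, the search becomes reasonable. The present curves cannot decide it.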